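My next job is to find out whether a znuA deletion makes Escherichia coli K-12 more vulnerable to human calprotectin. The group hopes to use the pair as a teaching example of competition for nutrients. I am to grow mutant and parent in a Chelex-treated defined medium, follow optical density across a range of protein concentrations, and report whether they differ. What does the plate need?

A quick run with manganese and zinc both left scarce could have me reporting "no difference" merely because neither strain grew properly. That masking occurs with Acinetobacter baumannii ATCC 17978 and its ΔznuB mutant in Chelex-treated RPMI, where adding manganese uncovers the mutant's greater sensitivity. I have another species and another gene, and even the Acinetobacter result varies between labs, so I will take that recipe as my starting point and test it.

That means 25 µM manganese, no added zinc, and calprotectin from 0 to 400 µg/mL. At 0 and 100 µg/mL, I also need both strains with neither metal, with 25 µM zinc only, and with both. I want to see manganese set the mutant apart from its parent, and zinc cancel the difference. I must also make sure that manganese by itself isn't slowing the mutant in protein-free wells.

I will look at the curves before normalizing 10–12 hour growth to each strain's own calprotectin-free wells in the same medium. The first full series gets manganese and no zinc.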